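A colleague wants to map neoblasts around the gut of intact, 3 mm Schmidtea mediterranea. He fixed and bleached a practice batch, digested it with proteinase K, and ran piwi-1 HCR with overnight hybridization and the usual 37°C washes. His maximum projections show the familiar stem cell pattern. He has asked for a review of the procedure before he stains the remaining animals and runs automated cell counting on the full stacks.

The change that matters most is to replace the digestion with DEEP-Clear S1. Proteinase K improves labeling at depth but barely brightens individual cells, so the counter may miss many. An SDS soak helps with neither problem. S1, a mixture containing THEED, Triton X-100 and urea, was designed to remove pigment, yet it markedly improves brightness and deep labeling even after bleaching. Keeping the protease as well adds nothing. He should proceed as follows.

1. Fix in paraformaldehyde, reduce, store in methanol, rehydrate and bleach in formamide/peroxide.
2. Incubate in S1 for 30 minutes at 37°C, then wash in SSCT (5× SSC with 0.1% Triton X-100).
3. At 37°C, prehybridize for 30 minutes and hybridize with 10 nM probes for two hours. His overnight incubation is unnecessary.
4. Give four 30-minute washes in HCR wash buffer at about 23°C. He can expect around three times the signal that his warm washes leave.
5. Rinse in SSCT, equilibrate in amplification buffer and amplify overnight at room temperature with each hairpin at 60 nM.
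6. Wash in SSCT for over an hour, post-fix for ten minutes in 4% paraformaldehyde, quench for ten minutes in 0.125 M glycine and wash again.
7. Mount in ProLong Glass so that long stacks do not drift. Scale S4 would extinguish the signal.

His projections cannot vouch for the interior, because bright shallow cells can mask dim deep ones. He should inspect single planes beside the gut and plot per-cell intensity against depth at unchanged settings. Since cooler washes are less stringent, he also needs a no-probe control and irradiated animals, which lack neoblasts. The support for S1 comes from one laboratory and concerns signal quality, so he should check automated counts against hand counts in his deepest region.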